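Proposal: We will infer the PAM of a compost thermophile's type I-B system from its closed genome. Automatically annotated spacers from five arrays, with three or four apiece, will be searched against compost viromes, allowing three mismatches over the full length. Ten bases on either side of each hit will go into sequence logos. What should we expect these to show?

Review: The queries depend on borders that software estimates from very few copies. A couple of atypical copies can sway such an estimate, and every piece cut by it inherits the error. Here, degenerate outer repeats can probably shorten the consensus, leaving repeat bases in every spacer. Eight such bases add about six mismatches, so true targets would fail your filter. At the 5′ end, they would also put the PAM inside the supposed protospacer. You could get empty logos from a working system.

Short arrays need their boundaries checked before the search. Please orient them against a characterized repeat, then stack the distinct spacers by each end. If several consecutive terminal columns are nearly invariant, return that block to the repeat, cutting where conservation collapses. Confirm that the internal repeats agree, and search with the corrected spacers.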